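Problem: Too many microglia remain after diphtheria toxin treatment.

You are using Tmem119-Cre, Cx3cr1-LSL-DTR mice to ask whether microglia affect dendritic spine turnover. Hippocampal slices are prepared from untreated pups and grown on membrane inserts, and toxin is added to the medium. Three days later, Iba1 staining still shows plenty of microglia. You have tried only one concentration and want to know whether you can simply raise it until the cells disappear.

Solution: Yes, raise the concentration in steps.

Escalation needs more care when these mice receive toxin systemically. Lung interstitial macrophages express both Tmem119 and Cx3cr1, and they die at roughly a tenth of the injected dose that reduces microglia. A pilot in living animals therefore needs low doses, early harvests and tissues chosen from body-wide expression data.

Here, the tissue first meets the toxin after it has left the mouse. No lung or other peripheral organ is exposed or connected to the slice, so cell loss in those organs cannot affect your spines. An ordinary titration is appropriate.

1. Distribute slices from each pup across vehicle and several increasing concentrations.
2. Treat slices from receptor-negative littermates with the same series to detect nonspecific damage.
3. Count microglia per unit of tissue on day 3 and assess neuronal viability.
4. Choose the lowest concentration that gives adequate depletion in healthy slices, and confirm that the loss lasts through your imaging period.

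Then proceed with the spine measurements.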